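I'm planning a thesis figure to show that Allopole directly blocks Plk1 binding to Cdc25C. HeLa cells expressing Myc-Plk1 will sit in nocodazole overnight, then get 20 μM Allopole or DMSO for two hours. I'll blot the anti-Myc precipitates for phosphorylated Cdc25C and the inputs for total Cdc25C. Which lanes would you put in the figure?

The most useful addition is a pair of lanes from cells expressing Myc-Plk1 F559D, which binds phosphopeptide but resists Allopole. Under your conditions, phosphorylated Cdc25C, Bub1 and BubR1 come down less well even with this mutant, by roughly a third to upwards of half. Wild-type lanes alone could therefore exaggerate blockade, and level inputs won't show that the binding form of Cdc25C survives.

Results aren't uniform across labs, so measure this yourself. Process both baits together, each with DMSO and Allopole, and divide Cdc25C by recovered Myc signal. A repeatable decline on F559D signals an indirect or off-target effect.

In that event, try phosphorylated PBIP1 first, looking for loss from wild type and steady recovery on the mutant. That pattern falls short of proof, since Plk1 creates its own docking site on PBIP1 and the drug could reduce that phosphorylation.

Caption the blots as reduced association. For the direct claim, add a panel measuring phosphopeptide binding by purified polo-box domain with and without Allopole-A, the prodrug's active form.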